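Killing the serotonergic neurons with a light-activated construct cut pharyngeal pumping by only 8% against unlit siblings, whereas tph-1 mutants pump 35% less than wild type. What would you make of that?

I'd first suspect that the neurons weren't all killed, since partial ablation could leave enough serotonin to sustain pumping. NSM and ADF matter most, and some tph-1 promoter fragments express poorly in ADF. Check both pairs a day after illumination with an independent marker or serotonin staining, because lost fluorescence from the construct may just be bleaching. If cells survive, lengthen the exposure or use an integrated line, and score only confirmed kills.

Next, the unlit siblings may already be impaired by the construct or room light, which would shrink the difference even with complete kills. In touch neurons, miniSOG can impair crawling even in the dark, though this is inconsistent and may not apply to your cells. To check, compare absolute pumping rates for lit and unlit carriers, lit and unlit noncarriers, and tph-1 in one session, at the same age and on the same food. If unlit carriers pump more slowly than unlit noncarriers, try dark rearing and lower-expression or independent lines, since the insertion or background could also be responsible.

If the kills are complete and the controls normal, the gap may be real. The mutant lacks serotonin throughout development, whereas ablation is late and also removes the cells' other transmitters. Ablating in L1 tests timing, and ablating in a tph-1 background reveals effects independent of serotonin. Also confirm that a tph-1 transgene rescues the mutant, to exclude background mutations.

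Cell-specific tph-1 deletion is the cleanest fallback. For now, I wouldn't take 8% to mean that these neurons barely matter.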